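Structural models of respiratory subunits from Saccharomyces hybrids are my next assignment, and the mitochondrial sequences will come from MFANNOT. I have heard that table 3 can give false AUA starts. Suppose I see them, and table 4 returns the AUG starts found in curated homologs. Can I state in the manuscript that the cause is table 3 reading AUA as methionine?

I can call it the probable cause. MFANNOT does sometimes misplace budding yeast 5′ ends at AUA under table 3, and that table does assign AUA to methionine. Switching tables changes several things together, however, so my comparison would tie the errors to the setting without isolating that assignment. Given the supposed outcome, I will write, "Table 4 recovered conserved AUG starts where table 3 called AUA, most likely owing to the latter's methionine assignment." I will then model sequences bounded by table 4 and translated separately with table 3.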